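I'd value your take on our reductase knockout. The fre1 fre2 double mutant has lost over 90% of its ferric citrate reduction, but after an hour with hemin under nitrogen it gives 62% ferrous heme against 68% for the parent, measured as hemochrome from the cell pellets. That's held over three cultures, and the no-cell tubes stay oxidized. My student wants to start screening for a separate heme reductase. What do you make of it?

I'd hold off on the screen and check how much pyridine touches the cells. The usual 40% makes the ferrous signal climb, probably by releasing cellular reductants, so both strains could read alike whatever happened at the surface. The no-cell tubes can't test this because they lack those reductants.

The quickest check is to extract hemin-free pellets of both strains under nitrogen, clear the extracts, then add hemin and scan after your usual delay. Run a time zero pellet alongside. Anything approaching 60% means the workup could explain your result.

In that case, extract anaerobically with 10% pyridine in 0.2 M NaOH for 1 to 2 minutes, spin, and bring only the supernatant to 20% pyridine. Check recovery in both strains and that scans hold steady for 15 minutes. If the controls stay high, recover the bound heme with a severalfold excess of apomyoglobin near pH 7, spin, and compare ferric (409 nm) with ferrous (434 nm). CO trapping during the incubation is a good alternative if you're set up for the gas.

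Whatever the workup, sample at 0, 5, 15 and 60 minutes, extending to several hours if reduction is slow, since a one-hour plateau could also hide very different rates.

If the mutant starts mostly ferric and still keeps pace with the parent, test cell-free incubation supernatant for secreted reductants and consider the remaining FRE homologs. With those excluded, your student has a good case for screening.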